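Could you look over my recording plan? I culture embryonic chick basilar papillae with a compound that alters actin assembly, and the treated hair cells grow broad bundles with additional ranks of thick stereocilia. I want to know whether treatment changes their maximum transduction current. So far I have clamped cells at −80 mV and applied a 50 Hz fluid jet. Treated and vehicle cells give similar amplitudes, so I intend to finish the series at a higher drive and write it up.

A transduction current counts only the channels that the stimulus manages to open. Thick, crowded bundles can move poorly in a jet, probably leaving some ranks understimulated, and a higher drive can tear the ranks apart before recruiting them. Either way your treated cells would read low, so the similarity could conceal an increase. I would keep the sinusoid safe and add an excitatory offset.

1. Program five cycles at 50 Hz, a 100 ms step toward the tall edge, and five identical cycles. Leave several seconds between sweeps.
2. In pilot cells, note which drives separate the ranks. Try the second burst both during the held offset and just after it, then fix one timing for both groups.
3. In each new cell, watch the bundle and raise the sinusoid until the current levels off, always staying below the damaging range.
4. Hold that amplitude. Introduce the step at about a quarter of the sinusoid's peak drive, and enlarge it cautiously until the second response stops growing, keeping the bundle in one piece.
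5. Measure mean peak-to-peak current in the first and second bursts, I1 and I2, and calculate R = I2/I1. Report all three, taking the largest reproducible current as your estimate of the maximum.
6. Run paired bursts without the step to exclude an effect of repetition. If you hold the offset, confirm that the negative half-cycle still closes the channels.
7. Finish by repeating a small stimulus. Discard sweeps that follow splitting or lasting current loss, and label unsaturated responses as lower bounds.

Now compare R between groups. Values above one suggest that the sinusoid alone missed current. Values near one with flattened peaks support saturation, while lower values suggest adaptation, rundown or damage.

These settings are starting points. The evidence is limited to immature inner hair cells of one mouse mutant, so let your own ratios show whether chick cells gain anything.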